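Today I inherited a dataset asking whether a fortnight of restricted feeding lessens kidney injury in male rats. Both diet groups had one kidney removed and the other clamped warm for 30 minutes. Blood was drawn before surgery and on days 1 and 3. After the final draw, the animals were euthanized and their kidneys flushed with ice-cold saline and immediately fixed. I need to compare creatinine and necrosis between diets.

The cold saline makes me pause. Given before brief ischemia in a kidney that then resumes working, it can cause worse, longer injury than warm clamping alone. Findings vary between labs, so with that design I'd check it against clamping and cold preservation solution.

But this flush came after death, with every blood sample already taken and fixation immediately afterward. It cannot have altered creatinine or produced days of necrosis. I'll proceed normally: compare creatinine over time between diets, score the sections blind, and report differences with confidence intervals.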